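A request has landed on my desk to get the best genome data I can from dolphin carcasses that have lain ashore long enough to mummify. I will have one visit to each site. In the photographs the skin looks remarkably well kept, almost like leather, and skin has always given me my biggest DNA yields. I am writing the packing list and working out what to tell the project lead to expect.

My habit says to take skin, but neither its looks nor its yield tells me whether the DNA is still in long pieces. That leather has been exposed the whole time. The flesh beneath was shaded, and drying slowed its decay, so it may give me less DNA in better condition.

I therefore need sturdy blades, bags and a portable freezer set to −20 °C. At each carcass I will dig into the back muscle behind and below the dorsal fin and freeze it plain, because freezing tends to keep its DNA longer than room-temperature ethanol does. With only one visit, I want enough to extract many times over, as even neighbouring pieces can yield very differently. The ethanol is just for reserve skin.

I will tell the lead that the evidence is thin and other groups' findings vary, so a gel of both tissues will settle our choice. I will also request shallow sequencing, in case the long DNA belongs to microbes. Short-read libraries are a reasonable hope, but I should not promise PacBio.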